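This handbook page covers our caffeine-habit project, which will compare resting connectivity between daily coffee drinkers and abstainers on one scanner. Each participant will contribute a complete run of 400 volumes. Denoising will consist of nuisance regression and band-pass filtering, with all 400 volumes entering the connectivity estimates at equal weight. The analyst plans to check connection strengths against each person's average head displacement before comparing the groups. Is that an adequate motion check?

1. Correlate each denoised connection with mean framewise displacement across participants, as planned. Calculate the mean over the whole run. This is the right check here because every volume is analysed, so the mean includes all the movements, even the largest.

2. Use the same connections for everyone, such as those among 1,000 fixed grey matter voxels. This samples the brain broadly and makes each correlation a comparison of like with like. Take them from the final denoised data, since a result from an earlier stage may not hold afterwards.

3. Build a null distribution by repeatedly shuffling the displacement values among participants and recalculating the correlations. Some correlations will differ from zero by chance, and the shuffles show how much spread to expect.

4. Measure the overlap between the observed and null distributions. We ask for more than 95%, which is an agreed benchmark with nothing special about the exact figure. A shifted or widened distribution suggests that motion is still related to connectivity.

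5. Do not add checks on frame loss. Those are needed when frames are scrubbed, because the mean then omits the removed frames and connectivity can pass against it while varying with the amount lost. In this project, everyone has zero frames removed and a retained proportion of one. Neither quantity varies, so a correlation with either would be undefined.

6. Inspect the images and their alignment to the template. Exclude corrupted scans and failed normalisations, as these give unreliable connectivity however still the person lay. If anyone is excluded, repeat the motion check so that it describes the final sample.

7. Record the overlap, participant list and denoising settings before looking at group differences, so that the result cannot influence those choices. If the check fails, review the denoising and run it again. Once it passes, accept the data and compare the coffee drinkers with the abstainers.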